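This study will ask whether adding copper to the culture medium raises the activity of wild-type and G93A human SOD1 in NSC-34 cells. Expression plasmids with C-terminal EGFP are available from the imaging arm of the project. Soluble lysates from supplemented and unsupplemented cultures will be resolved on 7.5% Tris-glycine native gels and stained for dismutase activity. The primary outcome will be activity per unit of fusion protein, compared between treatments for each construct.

The customary analysis would reuse the EGFP plasmids and divide clearing by green fluorescence, but that can count mouse enzyme as human. Under these conditions, SOD1-EGFP and endogenous SOD1 are too poorly separated for accurate densitometry, and only the fusion appears in the scan. Any response of the host enzyme to copper could thus be reported as a response of the fusion.

All activity measurements will therefore use SOD1-tdTomato, whose activity bands can be resolved from mouse SOD1 and quantified. The choice reflects its use in practice rather than a side-by-side assessment of tag accuracy. Because that use does not show the tag to be neutral for activity or dimerization, conclusions will refer to the fusions.

**Samples.** Each independent experiment will include wild-type, G93A and untransfected cultures, each with and without copper. Equal amounts of soluble protein from all six will be loaded on one gel.

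**Separation.** Gels will consist of a 4.5% stacking layer and a 7.5% resolving layer, both buffered at pH 8.8. Electrophoresis will take place at 4°C, at 60 V for 30 minutes followed by 125 V for 2.5 hours.

**Acquisition.** Each gel will be scanned for tdTomato fluorescence before it is stained for activity. The two images will be aligned, and the untransfected lanes will define the position and extent of the mouse band under each treatment.

**Calculation.** Measurement regions will cover the fusion and exclude the mouse band. After background subtraction, the outcome will be calculated as:

Normalized activity = fusion clearing ÷ corresponding fusion fluorescence

**Comparison.** For each construct, the supplemented value will be divided by the unsupplemented value from the same gel. These ratios will be summarized across independent transfections.

The EGFP plasmids will be retained for microscopy and denaturing anti-GFP immunoblots. The primary outcome will be taken from the tdTomato samples alone.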